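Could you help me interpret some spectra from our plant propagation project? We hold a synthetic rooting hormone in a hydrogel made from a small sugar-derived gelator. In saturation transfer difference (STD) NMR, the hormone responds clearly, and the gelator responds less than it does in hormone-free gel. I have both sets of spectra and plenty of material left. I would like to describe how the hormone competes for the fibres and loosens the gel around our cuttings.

These signals arise when molecules pick up saturation in or on a fibre and carry it back into solution. The gelator's fractional response therefore drops if more of it is dissolved, or if fibres release it more slowly. That can happen whether the gel loosens, firms up or stays the same. Fibres have no set quota of sites to compete for, and even a bulky, exchanging hormone may be helping to build them.

Make loaded and unloaded gels containing the same gelator concentration. After intensities plateau, integrate fully relaxed proton spectra against a coaxial standard. Divide each visible concentration by its total and subtract from one to obtain the solid fraction.

Next, examine undried gel by carbon-13 cross-polarisation magic angle spinning (CP/MAS). Broad hormone peaks alongside your STD support incorporation, and stiffening becomes plausible if solid gelator has also increased. Sharp peaks matching pure hormone suggest separate crystals. Without hormone peaks, weak STD suggests surface contact.

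Expect loosening if dissolved gelator rises, but measure the storage modulus, since this scheme may not transfer fully to your gelator.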